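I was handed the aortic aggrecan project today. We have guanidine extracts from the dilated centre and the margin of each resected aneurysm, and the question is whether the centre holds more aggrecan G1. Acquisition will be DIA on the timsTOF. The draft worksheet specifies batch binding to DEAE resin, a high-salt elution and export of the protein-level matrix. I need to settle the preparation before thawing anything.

The standard move is to enrich proteoglycans and compare protein totals, but that would discard much of what I am supposed to count. The resin holds glycosaminoglycan chains tightly, whereas G1 clipped free of them comes off earlier. With only a roughly threefold overall gain in proteoglycans, I should expect less G1 signal after enrichment than before. DIA cannot recover material I have poured away.

Worse, if the centre has more cleavage, it could appear to contain less G1. The protein matrix might never warn me, since G3 tends to move upward and offset the drop.

I will therefore compare centre with margin using G1 peptides from unfractionated extracts. For a few pairs I will also prepare eluates, keeping deglycosylation, trypsin digestion and loading identical. I will export peptides, sum them in 50-residue windows and plot log2(eluate/extract) along aggrecan. Eluate G3 gets its own column, as it includes C-terminal fragments.

The supporting evidence is slim, and less damaged margins might even gain G1, so my pilot must cover both sites.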